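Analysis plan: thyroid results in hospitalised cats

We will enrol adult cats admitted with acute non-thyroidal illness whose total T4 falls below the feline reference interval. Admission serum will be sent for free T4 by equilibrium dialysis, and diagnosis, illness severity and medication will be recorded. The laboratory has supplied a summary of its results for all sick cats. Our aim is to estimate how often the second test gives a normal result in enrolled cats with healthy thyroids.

Adopting the laboratory's summary would probably understate low results, because it includes cats with normal total T4. We will instead proceed as follows.

Expected proportion. We will request results restricted to comparably ill euthyroid cats with low total T4, obtained with the current kit and reference interval. In the equivalent dogs, normal results range from around two in five to almost all. That evidence is limited, varies inexplicably between laboratories and may not transfer to cats, so we will check our assumption in a pilot before fixing enrolment.

Measurement. We will use one laboratory, one kit and one thaw, because changing conditions can greatly alter classification.

Thyroid status. Low free T4 at admission will not count as hypothyroidism. Euthyroidism will require normal results after recovery, provisionally two to four weeks after discharge, as in dogs. Cats without follow-up will be listed as unconfirmed.

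Reporting. Each confirmed cat will contribute one admission result. We will count low, normal and high values directly, since illness can also raise feline free T4, and give exact binomial 95% intervals.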